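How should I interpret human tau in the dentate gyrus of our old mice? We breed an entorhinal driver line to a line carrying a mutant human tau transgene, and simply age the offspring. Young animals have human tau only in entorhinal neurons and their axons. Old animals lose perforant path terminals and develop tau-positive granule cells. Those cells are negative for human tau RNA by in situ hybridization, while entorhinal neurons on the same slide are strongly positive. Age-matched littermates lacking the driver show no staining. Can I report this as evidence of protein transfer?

Yes, you can. Terminal loss undermines that reading when tau is delivered by AAV, because degenerating axons may release particles that transduce the target neurons. Your mice inherited their transgene, so their terminals hold no vector, and controls for vector release would have nothing to detect.

The ordinary question for a transgenic line is whether the downstream cells express the transgene themselves. You have addressed it with RNA detection in the relevant cells, a positive control on the same slide, and littermates lacking the driver.

Go ahead with the usual quantification. Code the slides, sample evenly spaced sections, and use confocal stacks with a neuronal marker to confirm that tau lies inside granule cell bodies. Divide the positive granule cells by all granule cells sampled, obtain one value per mouse, and compare ages and genotypes.

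Report that human tau protein without detectable transgene RNA supports transfer from entorhinal neurons. Describe the terminal loss as well, since these data do not establish whether the tau left healthy or dying endings.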